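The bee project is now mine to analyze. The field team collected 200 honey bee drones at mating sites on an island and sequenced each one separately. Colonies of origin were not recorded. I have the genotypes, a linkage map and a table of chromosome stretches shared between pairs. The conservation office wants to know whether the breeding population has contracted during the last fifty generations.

Drones caught together may be sons of one queen, and such brothers share about half their haploid genomes. Segments younger than 1.5 generations can contribute to an IBDNe dip around 20 generations ago even when called correctly. I could mistake that for the contraction the office is asking about.

Raising the minimum from 2 to 4 cM would keep the brothers' long segments while weakening older estimates. Removing the young segments greatly reduces the dip in simulations, but my table has no ages.

I'll therefore divide each pair's total sharing by map length, drop one drone from pairs above 0.4, 0.3 and then 0.2, and refit each time. This proxy is unvalidated, and too much pruning can inflate recent size.

Findings differ among labs, and bees need their own benchmark. I'll simulate a smooth history matching our sampling, recombination and markers, remove true segments younger than 1.5 generations and calls overlapping them in the same pair, and see whether pruning approximates that result. Any bottleneck claim will also need independent evidence, such as colony records.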